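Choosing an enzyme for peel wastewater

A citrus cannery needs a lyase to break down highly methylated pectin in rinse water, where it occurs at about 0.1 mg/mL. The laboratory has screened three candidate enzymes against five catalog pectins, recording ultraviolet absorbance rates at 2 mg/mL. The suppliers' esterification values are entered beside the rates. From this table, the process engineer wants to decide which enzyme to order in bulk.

The purchase depends on whether performance on the high-ester product carries over to the rinse water. It may not, because catalog pectins vary in chain length, which can predict activity more strongly than methylation. The apparent winner may merely favor fragments. This association is correlational and does not hold for every lyase, so it must be checked for each candidate.

First, size the catalog and cannery pectins by size-exclusion chromatography against pullulan standards. Determine methylation as moles of methanol released by saponification per 100 moles of galacturonic acid. Select similarly long pectins near 0, 55 and 80% methylation, buying more if necessary. Five products are too few to separate the effects by regression.

Second, measure initial rates across 0.01 to 2 mg/mL and fit v = Vmax·S/(Km + S). Methylation can move Km tenfold while changing Vmax much less, so a concentrated screen can conceal poor performance in a dilute stream.

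Finally, rank the candidates by predicted rate at S = 0.1 mg/mL on the substrate most like the cannery's, and confirm the choice in actual rinse water.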